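A fly physiologist would naturally assume that if cholesterol gets hormone-deficient larvae through a moult, it has fixed their defect. Yet they can stall at the next stage, having probably scraped through on residual enzyme activity. What I take from this reading is that passing one checkpoint can conceal failure at the next.

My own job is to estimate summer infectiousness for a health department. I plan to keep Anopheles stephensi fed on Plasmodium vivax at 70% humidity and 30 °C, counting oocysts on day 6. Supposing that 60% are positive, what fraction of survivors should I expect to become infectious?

An oocyst is my first moult, and arrival in the salivary glands is my completed development. If heat interrupts the journey, quoting 60% would exaggerate the risk. The resemblance is one of logic only, so it can't give me a number.

I do know that heat defeats established P. falciparum infections in laboratory An. gambiae. Almost all oocyst carriers become gland-positive in mild conditions, but the share crashes above 28 °C, to around 14% at 30 °C. I can't borrow that for vivax, so I'll treat 60% as a ceiling. I'll dissect about 30 mosquitoes daily until gland prevalence stops rising, alongside a 25 °C group, and divide each plateau by its oocyst prevalence. That will separate conversion from both establishment and speed.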